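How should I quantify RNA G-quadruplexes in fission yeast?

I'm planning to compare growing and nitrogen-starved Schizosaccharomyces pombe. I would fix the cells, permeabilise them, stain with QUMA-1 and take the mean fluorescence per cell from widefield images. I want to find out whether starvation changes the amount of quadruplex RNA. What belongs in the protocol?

Each cell's brightness comes from everything the dye lights up inside it. QUMA-1 favours RNA in human cells, yet in fixed Plasmodium falciparum much of its signal is DNase-sensitive and looks nuclear, so brightness overstates RNA there. The evidence is limited and qualitative, and yeast needs its own check.

For each condition, incubate parallel slides with DNase, RNase or buffer before staining. Verify DNA removal with DAPI and image comparable cells at unchanged settings. Count only staining that survives DNase and disappears with RNase, and call that candidate quadruplex RNA.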